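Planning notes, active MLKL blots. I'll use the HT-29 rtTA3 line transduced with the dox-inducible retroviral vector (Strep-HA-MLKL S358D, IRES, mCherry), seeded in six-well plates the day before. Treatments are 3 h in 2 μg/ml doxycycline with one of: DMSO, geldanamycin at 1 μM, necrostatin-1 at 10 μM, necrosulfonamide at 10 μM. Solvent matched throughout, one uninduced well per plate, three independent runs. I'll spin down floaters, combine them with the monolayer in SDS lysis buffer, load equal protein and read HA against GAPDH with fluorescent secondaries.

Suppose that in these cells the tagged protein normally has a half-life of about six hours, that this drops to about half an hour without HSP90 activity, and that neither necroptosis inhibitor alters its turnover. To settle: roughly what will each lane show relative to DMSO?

Because the tagged protein starts near zero, your lanes compare accumulation during induction. With constant synthesis, the amount is proportional to (1 − exp(−kt))/k, where k is about 0.12 per hour normally and 1.4 per hour without HSP90 activity. After 3 h, DMSO cells hold about 2.5 hours' worth of synthesis, while geldanamycin cells have levelled off at about 0.7. That gives a ratio of 0.28, well above the one twelfth expected at steady state. Allowing roughly an hour for the transcript to appear raises it to about 0.4.

Geldanamycin could also reduce production through the doxycycline system, which would look like destabilization. To rival the turnover effect, though, it would have to cut synthesis by around two thirds. rtTA3 is a fusion of a bacterial repressor and activation domains, without the steroid receptor domain that would make strong HSP90 dependence likely, and any general slowing of translation should be modest over 3 h. You can check by probing the same lysates for mCherry, which shares the transcript.

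The other concern is that S358D can rupture cells, releasing protein that spinning down floaters won't recover. Necrosulfonamide blocks this, whereas necrostatin-1 acts upstream and shouldn't. To make the necrosulfonamide lane substantially brighter, a large share of the expressing cells would need to have burst in DMSO. With only about two hours of protein accumulation, that seems unlikely, and ruptured cells also lose GAPDH, which limits the effect on the ratio.

With DMSO set to 1, expect HA/GAPDH of roughly 0.3 to 0.4 for geldanamycin, about 1 for necrostatin-1 and about 1 for necrosulfonamide, with little or no band in the uninduced lane.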